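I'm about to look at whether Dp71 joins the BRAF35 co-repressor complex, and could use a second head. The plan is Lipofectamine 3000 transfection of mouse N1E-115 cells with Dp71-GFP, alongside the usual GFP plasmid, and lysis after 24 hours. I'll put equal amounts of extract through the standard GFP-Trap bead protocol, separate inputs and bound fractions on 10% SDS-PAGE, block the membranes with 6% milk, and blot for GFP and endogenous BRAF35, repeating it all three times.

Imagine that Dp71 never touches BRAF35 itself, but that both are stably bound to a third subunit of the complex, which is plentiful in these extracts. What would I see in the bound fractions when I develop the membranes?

I'll follow one Dp71-GFP molecule. It is made in the hours after transfection, folds, and on your premise binds the third subunit, which also holds BRAF35. Many of its overexpressed neighbours may remain at the membrane or in the cytoplasm, but I only need a modest fraction in the complex to get a band.

Then the cell bursts, and my molecule finds itself diluted in cold detergent buffer. Does its complex leave the nucleus with it? A chromatin-associated co-repressor can partly stay in the pellet, which would matter if almost none were extracted. But the bridging subunit is plentiful in these extracts, and the input lane will show whether BRAF35 came out too, so I expect at most some loss of yield.

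Next it spends about an hour tumbling with beads, where the nanobody catches its GFP, followed by several short washes. A fleeting partner could drift away here, and I need both links to survive. You have specified stable binding, though, and ordinary GFP-Trap washes at around physiological salt are designed to preserve such complexes. Nothing in these steps distinguishes a protein touching Dp71 from one held a subunit away. Only on heating in SDS do the three separate, each then running at its own size.

So I expect BRAF35 at roughly 35 kDa in the Dp71-GFP bound fraction, with little or none in the GFP-only bound fraction, and comparable amounts in both inputs. The GFP blot should show the fusion at roughly 100 kDa and free GFP at about 27 kDa in the control. The bridging subunit will be present but invisible to these antibodies. This would look just like direct binding, so it supports Dp71 associating with the complex, while establishing direct contact would take something like a binding assay with purified proteins.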